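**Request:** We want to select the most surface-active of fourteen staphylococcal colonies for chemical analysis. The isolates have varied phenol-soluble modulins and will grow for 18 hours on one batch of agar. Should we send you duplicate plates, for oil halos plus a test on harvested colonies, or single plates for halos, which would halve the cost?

**Reply:** Variation between agar batches would be most people's worry, but you are using only one. What remains is that unlike molecules would be judged on a score with a second ingredient, which can bury a good candidate. Gene-silencing RNAs suffer this when their target lies far from the fluorescent gene used to score them, possibly because distant cuts let translation continue.

For halos, the handicap is limited movement, probably from poor solubility. A smaller halo can belong to the most active extract, so you could analyse the wrong colony.

Please send duplicates. We'll spray one set, and vortex each colony from the other in 500 µL of sterile water for 10 seconds. We'll measure 20 µL drops after a minute on Parafilm, against water and 1% SDS. You'll receive both rankings, and should select by the widest drops.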